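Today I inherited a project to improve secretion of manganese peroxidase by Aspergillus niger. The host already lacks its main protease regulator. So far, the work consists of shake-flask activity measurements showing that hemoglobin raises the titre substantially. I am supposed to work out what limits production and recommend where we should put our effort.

My first thought is heme, but hemoglobin is mostly protein, and protein can still help a protease-reduced host. Albumin alone would mislead me because it mimics that help poorly. I need soy protein at 5 g/L and skim milk at 7.5 g/L, alongside untreated, fresh hemin and dose-matched hemoglobin cultures. Using same-day, blank-corrected activities, I will calculate (protein − untreated)/(hemoglobin − untreated). Anything near or above one means native heme suffices for that titre. Published experience is divided, so I will also check hemin on top of protein before setting heme aside.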